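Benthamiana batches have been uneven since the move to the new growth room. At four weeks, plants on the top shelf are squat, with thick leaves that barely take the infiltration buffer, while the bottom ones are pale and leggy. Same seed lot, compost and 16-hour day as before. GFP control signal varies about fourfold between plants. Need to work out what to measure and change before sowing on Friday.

My best bet is a light gradient, with too much on top and too little below. Warmer, drier air on the top shelf could add to the toughness. Before Friday, I'd do the following.

1. Measure light at canopy height in the centre and corners of each shelf with a PAR meter. Aim for about 100 to 150 µmol/m²/s, or match the old room. Dim or raise the top lamps, or use shade cloth, and add lamps or raise the trays below.
2. Log temperature and humidity on both shelves for 48 hours. Aim for 22 to 25 °C and 50 to 65% humidity, and add gentle circulation if the shelves differ by more than 2 °C.
3. Weigh a few pots after watering and a day later. If the top ones dry faster, water each shelf separately.
4. If those all match, compare the lamps, since blue-rich light makes compact plants and far-red stretches them.

If you can't fix it in time, use the shelf closest to target, sow a third extra and rotate trays twice weekly.

Watering and covering the plants a couple of hours before infiltration helps stubborn leaves take buffer. Use the same leaf position throughout and put a GFP control on every leaf, so you can normalise the remaining variation.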